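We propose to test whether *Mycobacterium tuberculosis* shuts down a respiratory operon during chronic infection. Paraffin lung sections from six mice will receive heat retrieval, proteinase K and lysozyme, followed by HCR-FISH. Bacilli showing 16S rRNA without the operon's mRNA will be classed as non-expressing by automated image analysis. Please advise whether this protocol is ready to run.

**Review.** The claim rests on a negative obtained across a barrier. Whenever something must cross one to produce a signal, blocked passage and true absence look alike. Cell biologists can overlook lipid exchange across a porous insert, possibly because its pores stop the larger carriers.

Here the capsule and mycolic acids go largely untreated. Enough probe may enter to label abundant rRNA while much single-operon mRNA is probably missed, producing the very shutdown being proposed.

I recommend revising the pretreatment to remove the envelope from its outer face inward, under RNase inhibition. Start with amylase and pullulanase for an hour, then 1% SDS, proteinase K, achromopeptidase and 0.2 M HCl for 2.5 minutes. Add two hours with the recombinant mycolate esterases TDM hydrolase (1 mg/mL) and lysin B (1.5 mg/mL). Lysozyme should follow, with retrieval postponed until after it. Because findings differ between groups, include a pilot of both protocols, and require detection of an mRNA known to be expressed in chronic infection before classing any bacillus as non-expressing.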